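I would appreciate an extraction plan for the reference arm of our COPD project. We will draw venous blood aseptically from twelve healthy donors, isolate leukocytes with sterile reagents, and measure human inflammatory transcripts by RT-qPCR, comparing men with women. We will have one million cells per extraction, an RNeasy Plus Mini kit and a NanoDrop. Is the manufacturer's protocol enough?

Your cells come from aseptically drawn blood of healthy people, which makes them essentially free of bacteria. The manufacturer's protocol is enough.

COPD projects need more when the material is sputum. There, bacterial DNA persists after the gDNA eliminator column and is counted as RNA, so the lysate is first vortexed with small ceramic beads. Your leukocytes have no such bacterial population to supply the DNA, and beads would have nothing of that kind to clear.

Here is the plan:

1. Process each donation promptly and on the same schedule, since leukocyte expression changes while blood stands. Pellet the cells and remove the supernatant completely.
2. Lyse each million cells in 350 µl of Buffer RLT Plus, with reducing agent added as the handbook directs.
3. Homogenise by one of the kit's usual methods, such as a shredder column.
4. Spin the lysate through the gDNA eliminator and keep the flow-through.
5. Mix in an equal volume of 70% ethanol and load the RNeasy spin column.
6. Wash once with RW1 and twice with RPE, making sure that the membrane is dry after the last spin.
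7. Elute in 30 to 50 µl of RNase-free water, read the concentration and purity on the NanoDrop, and store the RNA at −80 °C.
8. Reverse transcribe equal amounts and run qPCR, normalising to reference genes that are stable across your donors.

Include no-template controls for reagent contamination and no-reverse-transcriptase controls for leftover human genomic DNA. Human-specific controls suit this job, because the donors' own DNA is the kind you need to watch for. Use primers that span exon junctions where you can, and put men and women in every extraction batch so that batch differences do not masquerade as sex differences.

Go ahead with the standard extraction for all twelve donors, without beads or routine DNase.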